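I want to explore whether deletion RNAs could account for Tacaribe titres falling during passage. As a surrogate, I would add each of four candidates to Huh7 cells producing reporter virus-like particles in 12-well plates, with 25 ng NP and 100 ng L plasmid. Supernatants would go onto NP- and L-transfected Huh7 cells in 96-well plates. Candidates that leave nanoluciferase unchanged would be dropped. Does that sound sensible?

Supplying targets with NP and L is the usual route to strong counts, but it could make you discard real inhibitors. At 15 ng NP and 55 ng L per well, most of the reduction caused by an interfering deletion genome vanishes, even though the supernatant holds less minigenome.

Screen on untransfected targets, keeping the transfected set beside them. Transfer at 72 hours, read after another 72, and expect much dimmer wells.

Validate those wells with candidate-free supernatant, neat and at 1:3, 1:10 and 1:30. Readings should decline accordingly and sit well above two controls: supernatant made without L, and wells washed after uptake and read at once. Should that fail, about 2 ng NP and 8 ng L, your producer dose adjusted for area, is worth trying. Titrate to the minimum readable dose, and accept negatives only if dilution and a known inhibitory genome both register.

Take candidates that suppress the validated untransfected readout forward, and test whether their abundance rises as titres fall.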